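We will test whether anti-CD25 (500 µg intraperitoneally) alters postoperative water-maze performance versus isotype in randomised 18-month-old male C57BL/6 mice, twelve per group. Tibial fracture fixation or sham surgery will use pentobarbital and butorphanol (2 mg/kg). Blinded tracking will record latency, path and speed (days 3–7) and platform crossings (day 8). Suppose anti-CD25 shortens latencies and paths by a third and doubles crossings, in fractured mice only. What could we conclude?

Let's imagine that we reported a cognitive benefit and were wrong, although the isotype and sham groups looked fine. The most obvious route is that the antibody changed the general health of these old mice. A general effect on vigour should also appear in the shams, but they cannot reveal an effect confined to injured animals, such as less limb pain. So we turn to the tracks. To explain a one-third fall in latency, mice would need to swim about 50% faster over the same route. Instead, path and latency both fell by a third, which implies essentially unchanged speed. They reach the platform by shorter routes, so fitness is an unlikely explanation.

Could they simply be searching better, perhaps hugging the wall less, without remembering the location? That could shorten paths and add some crossings. However, doubled crossings with the platform removed, alongside better training performance, favour spatial learning. We can check this in the existing tracks by comparing crossings at the target with equivalent sites in the other quadrants.

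We could also go wrong in naming the mechanism. Anti-CD25 is used to deplete regulatory T cells, but depletion is partial, and it can also affect IL-2 signalling and activated effector cells. An isotype cannot separate these actions. That is a real limit after an injury that activates immunity, although it leaves the treatment effect intact.

We could conclude that anti-CD25 improves water-maze performance after fracture surgery in aged male mice, most likely through better spatial learning and memory, with no detected benefit in shams. If fractured isotype mice do worse than shams, we can call this attenuation of postoperative cognitive impairment. It implicates a CD25-dependent process, while attributing it specifically to regulatory T cells would need further evidence.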